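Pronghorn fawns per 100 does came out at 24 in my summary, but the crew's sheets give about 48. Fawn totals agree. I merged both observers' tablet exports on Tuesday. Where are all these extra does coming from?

My best bet is that the does got counted twice in Tuesday's merge. With the same fawns and half the ratio, you have almost exactly double the does. If both tablets held the same groups, appending the exports would do that, provided fawns were entered on only one tablet or are totaled separately. Fully duplicated rows would double the fawns too and leave the ratio unchanged.

The quickest check is to total does and fawns in each raw export and compare them with the sheets. Then sort the merged file by date, route and time, and follow one group through. If it appears once per observer, rebuild the file with one record per group, keeping any groups that only one person saw. Match on date, route and group number, or on approximate time and location, because automatic duplicate removal will miss rows that differ in observer or timestamp.

If each group appears only once, look for two doe columns. A side by side join keeps both observers' counts, and your summary may be adding them while reading only one fawn column. Use a single reconciled count for each class.

If groups repeat an uneven number of times, the join probably used a key that isn't unique, such as group numbers that restart daily, or copied each group's doe count onto every fawn row. Summarize each export to one row per group before joining on the full key.

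Should the merged data look right, check that the summary formula isn't picking up a subtotal row, which also doubles a count exactly. Failing that, enter the group counts from the sheets and use those. Treat 48 as the working figure meanwhile, and let anyone who received the 24 know.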